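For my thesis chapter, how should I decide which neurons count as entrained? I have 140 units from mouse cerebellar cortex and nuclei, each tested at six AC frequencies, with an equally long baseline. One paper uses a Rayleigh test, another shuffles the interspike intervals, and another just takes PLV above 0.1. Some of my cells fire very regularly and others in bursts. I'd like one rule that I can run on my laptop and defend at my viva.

I'd call a unit entrained when its phase locking beats interspike interval shuffles after correction for multiple comparisons. Shuffling preserves each cell's interval distribution, whereas Rayleigh assumes independent spikes and a fixed cutoff depends on spike count.

1. Require about 100 spikes per condition, and label the rest untestable.
2. Take the larger PLV from ordinary and doubled phases. Nuclear cells pooling oppositely oriented Purkinje cells may fire at two opposite phases, which cancel unless doubled. Check your phase histograms for this.
3. Shuffle the intervals 10,000 times, recomputing that maximum to get a p value.
4. Apply Benjamini-Hochberg at 5% across all tests (up to 840), counting units that pass at any frequency.
5. Report pairwise phase consistency, ordinary and doubled, as the effect size.

Run the same test on baseline with a dummy sine. About 5% or fewer should pass before correction, which is your best viva defense. If bursty cells exceed that, shuffle with bursts kept intact.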